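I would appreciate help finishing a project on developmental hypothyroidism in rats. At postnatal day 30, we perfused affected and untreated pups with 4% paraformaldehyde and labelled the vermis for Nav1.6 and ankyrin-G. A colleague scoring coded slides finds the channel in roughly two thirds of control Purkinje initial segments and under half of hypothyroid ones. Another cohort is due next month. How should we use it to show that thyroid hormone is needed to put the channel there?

Use that cohort to find out whether the difference survives better detection. Nearly all control segments should be positive by this age, so your stain is probably missing many. Paraformaldehyde may mask the epitope, and a weak antibody adds to the undercount. Because the groups can be affected unequally, coded slides offer no protection. The entire gap could close, so do not yet claim even lower levels.

1. Perfuse with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix overnight in that solution.
2. Give the tissue one night in 10% sucrose and another in 30%. Freeze in OCT and section at 20 µm.
3. Rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Pilot Nav1.6 antibodies and dilutions on spare control sections, aiming for almost every segment to label. Glyoxal does not rescue every antibody.
5. Apply the best one with anti-Kv1.2 in blocking buffer overnight at room temperature.
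6. Wash three times for ten minutes, apply secondaries for two hours, repeat the washes and mount.
7. Find each segment by the Kv1.2-positive basket cell pinceau around it. Ankyrin-G is useful for length, but its abundance in the granule layer makes Purkinje segments hard to pick out. Confirm that both groups have formed pinceaux, since hypothyroidism delays cerebellar development and the landmark fails without them.
8. Calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments for each rat. If controls still fall well short, improve detection before comparing.

This procedure comes from mice, and the benefit of glyoxal has not been separated from that of the antibody. You can check by fixing a few littermates with paraformaldehyde while keeping the antibody and landmark the same.

If both groups prove almost fully positive, channel amount or function could still differ. Record sodium currents to test function.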